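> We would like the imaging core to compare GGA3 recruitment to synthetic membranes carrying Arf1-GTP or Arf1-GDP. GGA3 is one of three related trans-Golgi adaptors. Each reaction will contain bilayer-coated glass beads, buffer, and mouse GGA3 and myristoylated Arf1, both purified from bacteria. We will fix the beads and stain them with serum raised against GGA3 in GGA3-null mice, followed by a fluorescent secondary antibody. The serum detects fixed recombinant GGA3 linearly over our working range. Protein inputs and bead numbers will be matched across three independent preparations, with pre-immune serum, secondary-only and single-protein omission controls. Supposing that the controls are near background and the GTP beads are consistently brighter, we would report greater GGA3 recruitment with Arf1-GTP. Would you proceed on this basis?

Your conclusion depends on brighter beads meaning more bound GGA3, so I would start with what else the serum could recognize. Antibodies raised against GGA3 might cross-react with GGA1 or GGA2, which would matter in cells or cytosol. Your reactions, however, contain only purified proteins made in bacteria, which have no GGA adaptors. The relatives are not there to be detected.

The serum could instead recognize Arf1, a shared purification tag or a bacterial contaminant. That deserves thought because myristoylated Arf1 binds membranes more stably with GTP, so any reactivity toward it could mimic your result. But the reaction lacking GGA3 would then be bright, and you are supposing that it is near background. The pre-immune and secondary-only controls likewise exclude general antibody sticking, while omitting Arf1 shows that GGA3 does not appreciably coat the bilayer or exposed glass unaided.

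Could the staining distort the comparison? You have shown a linear response to fixed GGA3 over the working range, which answers the concern about saturation or loss of detection on fixation. Binding to Arf1 might alter some epitopes, but a polyclonal serum generally sees many, and it is implausible that equal amounts of GGA3 sit on both sets of beads with one set largely hidden. Matched inputs and bead numbers across three preparations also make a consistent loading accident unlikely.

Finally, the GTP beads may retain more Arf1 than the GDP beads. That would matter if you were claiming a higher affinity per membrane-bound Arf1 molecule. You are claiming greater recruitment, and nucleotide-dependent membrane attachment is part of how Arf1 recruits its partners. The direction also agrees with the established preference of GGA proteins for active Arf1, which I am taking from general knowledge of the system.

None of these alternatives survives your design and the outcome you describe, so I am confident in the interpretation. Yes, I would proceed as planned and report greater GGA3 recruitment with Arf1-GTP.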